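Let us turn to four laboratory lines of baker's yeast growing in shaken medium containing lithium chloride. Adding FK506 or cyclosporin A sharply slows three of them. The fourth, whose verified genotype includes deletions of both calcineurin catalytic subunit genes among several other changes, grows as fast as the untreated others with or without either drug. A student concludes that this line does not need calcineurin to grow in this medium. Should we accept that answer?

Yes, we should. You would hesitate if a tolerant line could be living on calcineurin that both drugs had failed to inhibit. In that case you would expect deletion to be more damaging, and you would check any remaining growth on agar against liquid culture. But look at the genotype. This line has no catalytic subunit, so there is no activity left to escape inhibition, and its growth was measured in liquid to begin with. Read the curves at face value and give the student full marks.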